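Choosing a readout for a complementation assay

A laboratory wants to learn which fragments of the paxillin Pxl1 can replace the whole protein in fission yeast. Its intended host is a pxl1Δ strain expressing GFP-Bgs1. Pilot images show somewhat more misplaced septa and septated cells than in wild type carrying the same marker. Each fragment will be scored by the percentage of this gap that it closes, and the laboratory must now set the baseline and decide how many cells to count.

Every complementation score depends on the gap between deletion and wild type, and this gap is probably too narrow. GFP-Bgs1 itself partly corrects the ring sliding and septation defects of pxl1Δ. It cannot make wild-type septa much more central, so matching the marker leaves the bias in place. The pilot thus understates Pxl1's likely role, and a weak fragment might look sufficient with the fusion's help.

Establish the baseline as follows.

1. Assemble wild type and pxl1Δ, each with and without GFP-Bgs1. Match the other markers, including any empty vector, and grow independent replicates.
2. Stain all four with Calcofluor White. Measure each septated cell's length, L, and the distance from its septum to the closer end, d. Express displacement as 100 × (L/2 − d)/L, and report both the distribution and the proportion over 10%.
3. Record singly septated and multiseptated cells as separate classes. An untagged deletion should have close to half its cells septated and around a third of its septa displaced.
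4. Define the true assay window from the untagged pair. Estimate the marker's influence as (tagged deletion − tagged wild type) − (untagged deletion − untagged wild type), with a confidence interval across replicates. Values below zero indicate suppression. Measure this locally, since suppression has been described for only one construct.
5. Verify that displacement reflects sliding by imaging a ring marker at roughly three-minute intervals from spindle appearance, leaving Bgs1 untagged. Validate that marker against the unmarked deletion. Avoid Cdc15-GFP, which is lethal with pxl1Δ.

Then test the fragments in the untagged host. Using defect frequencies, percent complementation is 100 × (deletion − fragment)/(deletion − wild type). Plan cell numbers from the untagged frequencies and their variation between replicates. Counting more tagged cells would only give a more precise estimate of the suppressed phenotype.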